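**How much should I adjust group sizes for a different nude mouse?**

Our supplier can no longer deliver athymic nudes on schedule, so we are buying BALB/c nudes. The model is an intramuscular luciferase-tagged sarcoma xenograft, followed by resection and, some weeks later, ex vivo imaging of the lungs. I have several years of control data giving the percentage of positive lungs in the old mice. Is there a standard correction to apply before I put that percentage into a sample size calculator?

**Best answer**

No fixed correction is safe. Your percentage equals true incidence times detection sensitivity, and sensitivity depends on lesion size. A different host can leave deposits much smaller without obviously changing how many mice carry them. With Ewing sarcoma cells in BALB/c nudes, for instance, be prepared for essentially no luminescent lungs even when half or more contain micrometastases. Larger groups would just give you more dark lungs.

**Use histology as your primary outcome from the outset**, and set it up like this:

1. Run roughly ten untreated mice of the new strain, preferably beside some of the old strain.
2. Remove primaries at the same volume, say 0.8–1 cm³. If they take longer to get there, suspect smaller lung lesions too. Extending follow-up is not a dependable cure.
3. Image all lungs, then fix all of them, including those that look normal.
4. Read H&E sections at regular intervals through the tissue. Keep separate records of incidence, focus count and focus size, and stain ambiguous clusters for a human tumor marker.
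5. Work out what fraction of the histology-positive lungs gave a signal. That is your imaging sensitivity.
6. Cut additional levels from negative lungs. New foci mean that you need denser sampling.
7. Put the histological control incidence, a, and the treated incidence you want to detect, b, into n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)², where m = (a+b)/2.

This gives evaluable mice per arm for 80% power at two-sided 5% significance. For 0.6 against 0.2, it comes to about 23.

The figures rest on little evidence, and experience elsewhere is mixed, so let your own pilot decide whether your line behaves this way. Imaging is fine once it agrees with histology in that host. If you cannot do without it, find another source of the strain in which it already works.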